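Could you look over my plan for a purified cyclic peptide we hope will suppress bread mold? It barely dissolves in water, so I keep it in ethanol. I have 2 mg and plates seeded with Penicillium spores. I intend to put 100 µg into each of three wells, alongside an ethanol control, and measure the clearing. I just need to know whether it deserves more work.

One generous dose is the customary test, but a blank would leave your question unanswered. A poorly soluble peptide can clear agar at a low loading yet leave no zone at tenfold more, instead of leveling off. This is thinly documented, so check it directly with your mold. Prepare wells containing 100, 50, 5, 0.5 and 0.05 µg in identical ethanol volumes, keeping your control. Halve and double repeatedly from the strongest well to find where clearing stops on each side. Judge the peptide on that entire range, with the blanks plotted.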